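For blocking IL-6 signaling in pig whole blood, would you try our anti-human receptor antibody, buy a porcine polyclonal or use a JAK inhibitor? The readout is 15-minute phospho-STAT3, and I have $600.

I'd use a JAK inhibitor. The kinase domains are highly conserved, it works quickly in whole blood, and tofacitinib or ruxolitinib should cost around $100 to $150.

Preincubate fresh heparinized blood with 0.1, 1 and 5 µM for 30 to 60 minutes at 37°C, keeping DMSO at 0.1% throughout. Add porcine IL-6 at about 50 to 100 ng/mL for 15 minutes, and include unstimulated and vehicle controls. For flow, go straight into warm lyse/fix buffer, then permeabilize with cold methanol. Gate T cells and monocytes separately, since unresponsive cells dilute the signal.

The catch is that this also blocks IL-10, interferons and other cytokines. If you need to attribute the response from a mixed stimulus to IL-6, spend the money on an anti-porcine IL-6 polyclonal validated for neutralization. Preincubate it with the stimulus for 30 to 60 minutes, alongside a matched control IgG.

I wouldn't rely on the anti-human receptor antibody without evidence that it blocks the pig receptor. Since you already have it, though, add tubes at 10 and 100 µg/mL to the first run. Give them the same 37°C preincubation before adding IL-6, since the antibody may bind the pig receptor more slowly and could look inactive after a brief or cold one. If it matches the inhibitor and an isotype control does nothing, you have a specific blocker for free.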